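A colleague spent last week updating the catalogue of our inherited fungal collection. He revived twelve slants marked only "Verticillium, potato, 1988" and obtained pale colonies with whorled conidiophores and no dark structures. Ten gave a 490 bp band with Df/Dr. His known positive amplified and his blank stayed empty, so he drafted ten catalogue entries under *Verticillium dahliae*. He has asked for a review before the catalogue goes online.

Those labels date from a time when *Verticillium* still included *V. nigrescens*, now *Gibellulopsis nigrescens*. It occurs on potato, resembles *V. dahliae* and can produce the same Df/Dr band, so it fits everything he observed. The assay can also pick up *V. isaacii* and *V. longisporum* A1/D1, and neither of his controls could reveal such a cross-reaction.

The pale colonies leave the question open. Microsclerotia would count against *G. nigrescens*, which forms only chlamydospores, but resting structures can be lost in culture. He should keep checking the plates as they age and change the ten drafts to "presumptive *V. dahliae*; *G. nigrescens* not excluded".

The essential addition is ITS sequencing, using ITS1/ITS4, for every culture that will receive a name. Weak reads need repeating, and mixed cultures need purifying again. He should then assemble an alignment containing his reads and authenticated sequences of all ten *Verticillium* species plus *G. nigrescens*, cut it to a common length and infer a bootstrapped tree with *Gibellulopsis* as the root. Taking the best database match is unsafe, because genuine *V. dahliae* frequently retrieves entries named *V. longisporum*.

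Next, he should test with A1f/A1r, which yields 310 bp from *V. longisporum* and nothing from *V. dahliae*. This catches the A1/D3 lineage, whose ITS is of the *V. dahliae* type. It does nothing to exclude *Gibellulopsis*.

An entry can be finalised once its sequence sits with the *V. dahliae* references and its A1 test is negative alongside a successful positive control. Small ITS differences are acceptable, while doubtful positions call for actin or elongation factor 1-alpha. Clean sequence evidence takes precedence over Df/Dr, and neither LAMP nor microsatellites should substitute for it.

The frequency of the cross-reaction is poorly established and its cause is unknown. Adding known *G. nigrescens* DNA to his next run would help show whether it happens under our conditions.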